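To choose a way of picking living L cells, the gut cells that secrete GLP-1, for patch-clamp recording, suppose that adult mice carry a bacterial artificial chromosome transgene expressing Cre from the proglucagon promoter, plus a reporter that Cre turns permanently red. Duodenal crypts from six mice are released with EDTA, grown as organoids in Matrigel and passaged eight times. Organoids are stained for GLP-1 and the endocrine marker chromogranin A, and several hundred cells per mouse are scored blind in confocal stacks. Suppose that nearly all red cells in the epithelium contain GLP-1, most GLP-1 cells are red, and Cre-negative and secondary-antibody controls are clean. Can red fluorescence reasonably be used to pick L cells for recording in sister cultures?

Permanent labelling records that a cell or its ancestor once expressed Cre, so a red cell need not be making GLP-1 today. The way this could become serious is through occasional recombination in a stem cell, whose descendants might spread over eight passages into red patches or whole red organoids. But that would produce many red cells lacking GLP-1, and we scored the cultures after those passages and found nearly all positive. The same observation limits any stray expression from the transgene, and any accumulation of former L cells that have switched hormones.

The agreement could mislead us if the staining were partly spurious. Clean Cre-negative controls argue against reporter leak or autofluorescence passing for red, and clean secondary controls argue against nonspecific detection. Some primary antibody cross-reaction remains conceivable, but it would have to pick out the same rare cells as an independent genetic label. Recognition of another proglucagon product would still identify L cells in this tissue. Blind confocal scoring across six mice also makes overlapping cells or one unusual culture an unlikely explanation.

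Some GLP-1 cells are unlabelled, perhaps the youngest, which have had less time to recombine and accumulate fluorescent protein. That would matter for a complete census. For patching, we mainly need the cell we choose to be an L cell, and since most are red, we are sampling the bulk of the population.

Finally, we are carrying a result from fixed organoids over to living sister cultures. They share their origin and culture history, and the reporter is visible without staining. Because we record cells individually, an occasional wrong pick contributes one recording and cannot spread its effect to the others. Nothing described suggests that we would preferentially pick those rare exceptions.

Yes, red fluorescence is a reasonable way to select L cells in these sister cultures, and we can proceed with the recordings with good confidence.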